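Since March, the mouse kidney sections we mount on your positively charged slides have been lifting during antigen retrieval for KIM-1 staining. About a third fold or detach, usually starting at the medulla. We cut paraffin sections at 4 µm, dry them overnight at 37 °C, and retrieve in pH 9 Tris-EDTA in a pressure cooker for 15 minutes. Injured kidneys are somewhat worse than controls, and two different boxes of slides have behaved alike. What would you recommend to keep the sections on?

Bake the slides at 60 °C for an hour after the overnight dry, and make the retrieval gentler. Most likely, 37 °C alone isn't bonding the sections well enough for 15 minutes under pressure at pH 9.

- For retrieval, try 3 to 5 minutes at pressure, or 20 minutes at 95 to 97 °C in a steamer or water bath. Let the pressure fall naturally, cool for 20 minutes in the buffer and rinse gently.
- Trapped water or bath additives are the next suspects. Use clean distilled water without gelatin or adhesive, which interferes with the charge, and drain slides upright.
- Underfixation or poor infiltration would fit lifting from the medulla, especially if block centres are soft. Bisect future kidneys, fix for 24 to 48 hours and check whether processing changed in March.

To tell these apart, run one older block and one recent block, baked and unbaked, under both current and gentler retrieval. Include an injured kidney to confirm that KIM-1 staining holds. If only the recent block lifts, look at fixation and processing.

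If lifting persists, try citrate at pH 6, rechecking the signal, or a slide made for harsh retrieval. Your two boxes may also share a lot, so compare a different one and send us the lot numbers if it does better.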